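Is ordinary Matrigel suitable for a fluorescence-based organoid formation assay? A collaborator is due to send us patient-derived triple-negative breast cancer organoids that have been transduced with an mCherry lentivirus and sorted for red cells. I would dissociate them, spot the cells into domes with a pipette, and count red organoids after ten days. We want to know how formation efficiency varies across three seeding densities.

Set Matrigel hinders the arrival of lentiviral vector, but it does not hinder a reporter already inside the cells. It becomes a problem when you try to label these organoids from the medium after embedding, which is the occasion for mixing it 1:1 with alginate microgels. Your cells will arrive transduced and sorted, so there is nothing left to deliver and no labeling to gain by changing gels. Spot them in ordinary Matrigel, and at each density divide the red organoids on day ten by the number of cells seeded.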